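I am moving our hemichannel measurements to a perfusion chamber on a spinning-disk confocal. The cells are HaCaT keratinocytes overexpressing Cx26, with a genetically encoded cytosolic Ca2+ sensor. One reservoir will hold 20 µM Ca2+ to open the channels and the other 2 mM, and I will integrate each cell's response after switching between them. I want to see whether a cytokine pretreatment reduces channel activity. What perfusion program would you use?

Fill the first reservoir with 60 µM Ca2+. Your integral depends heavily on a slow wave that crests two to three minutes after Ca2+ returns, well after the spike of the first 20 seconds. Cx26-overexpressing HaCaT cells produce that wave from 60 µM and lose it from 20 µM. Better optics will not bring it back. Although less Ca2+ favors channel opening, it would leave even your untreated cells looking rather inactive, and a cytokine effect would be hard to resolve.

Program 15 minutes of 60 µM at room temperature, followed by a baseline recording. Switch to 2 mM and image for ten minutes. Make sure the chamber exchanges well, since the cells must see more than roughly 0.5 mM to produce the wave. Run treated and untreated coverslips, each with and without a validated hemichannel blocker, and keep the timing identical.

Subtract each cell's baseline, integrate over the full recording, and average within each culture. Then compare the unblocked-minus-blocked area between the cytokine and control groups.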